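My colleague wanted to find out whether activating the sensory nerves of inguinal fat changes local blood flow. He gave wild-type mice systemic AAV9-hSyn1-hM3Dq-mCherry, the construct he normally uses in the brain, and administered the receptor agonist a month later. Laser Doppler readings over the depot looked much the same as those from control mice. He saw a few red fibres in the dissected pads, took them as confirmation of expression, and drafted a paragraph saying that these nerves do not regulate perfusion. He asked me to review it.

The conclusion does not follow, because the relevant axons may never have carried the receptor. In this depot, systemic AAV9-hSyn1 can miss both CGRP-positive and TH-positive fibres while labelling a few others. Endogenous synapsin in most of the nerves is no guarantee that the promoter fragment works, and antibody amplification of the tag is unlikely to help, just as anti-GFP does not rescue a GFP reporter.

I recommended the following steps.

1. Stain the saved pads for mCherry, TH and CGRP to see which fibres expressed the construct.
2. Above all, replace hSyn1 with EF1α. It drives expression in both classes, with less activity in non-neuronal cells than CAG. To confirm this locally, give wild-type mice 1e12 vector genomes (vg) of an AAV9-EF1α reporter retro-orbitally and examine them after four weeks, alongside saline controls.
3. Obtain sensory specificity through Cre, because an unrestricted receptor could act in adipocytes too. Use Cre-dependent EF1α-hM3Dq-mCherry in Nav1.8-Cre mice. TH would be a poor way to separate the populations, since some sensory neurons express it.
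4. Package this in PHP.S, which labels dorsal root ganglia better, and inject about 3e11 vg into the depot to limit spread.
5. In co-stained whole mounts, score the tagged fraction of each class in bundles, around vessels and in the parenchyma, using segments clear of labelled cells. Put coverage ahead of a clean background, and revisit the promoter or capsid if the target fibres are missing.
6. Include injected Cre-negative littermates, inspect their adipocytes for leak, and give them the agonist too.

He should budget for reaching only about 30% of the targeted axonal area, so even a second negative result would need cautious wording. The vector rankings are qualitative, and other groups' findings are not uniform. His own staining should decide whether the blood flow measurements are ready to repeat.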